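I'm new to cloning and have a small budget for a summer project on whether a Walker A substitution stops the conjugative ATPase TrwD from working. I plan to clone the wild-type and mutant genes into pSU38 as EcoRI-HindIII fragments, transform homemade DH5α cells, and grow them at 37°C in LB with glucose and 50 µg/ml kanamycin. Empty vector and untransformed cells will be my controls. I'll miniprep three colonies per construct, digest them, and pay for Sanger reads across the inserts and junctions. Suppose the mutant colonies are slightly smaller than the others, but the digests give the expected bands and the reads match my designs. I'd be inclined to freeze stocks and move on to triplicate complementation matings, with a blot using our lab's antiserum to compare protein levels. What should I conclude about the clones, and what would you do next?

Matching digests and reads covering the whole inserts and junctions are good evidence that you have built what you designed. Slightly smaller colonies don't undermine that. Glucose reduces expression from the lac promoter without abolishing it, so a little mutant TrwD could be burdening the cells, although ordinary variation between plates could look the same. Neither explanation tells you whether the protein works in conjugation.

The main risk with a burdensome gene is that cells carrying a damaged copy take over. You would then expect deletions, extra mutations, mixed traces or a few large colonies among tiny ones, and you describe none of these. A backwards insert is excluded by the two different restriction ends and the junction reads. A backbone change that lowers expression could have escaped sequencing, but I think that is unlikely with such a mild growth difference, and your blot should reveal it without the cost of sequencing whole plasmids.

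What could mislead you more is a substitution that destabilises TrwD, because failed transfer might then simply reflect missing protein. The blot covers that too. Slower donor growth could also trim the number of transconjugants, but transfer frequencies are normally expressed per donor, and losing an essential ATPase activity should cost orders of magnitude, far more than a slight growth defect would explain.

Treat the clones as correct, freeze stocks of the sequenced isolates, and go on to the triplicate matings and blot as planned. If the wild type restores transfer while the mutant stays near the empty vector despite comparable protein levels, you can conclude that the substitution stops TrwD from functioning in conjugation.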